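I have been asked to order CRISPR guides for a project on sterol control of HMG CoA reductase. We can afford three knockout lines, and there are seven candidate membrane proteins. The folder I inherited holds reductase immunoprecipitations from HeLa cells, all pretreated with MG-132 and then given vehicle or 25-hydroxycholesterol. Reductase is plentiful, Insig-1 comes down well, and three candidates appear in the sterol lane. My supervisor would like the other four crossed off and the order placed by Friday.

Before crossing anything off, I need to retest those four after a short sterol treatment without MG-132. Blocking the proteasome can preserve reductase and increase bound Insig-1 while reducing bound UBIAD1, which is also a real partner. These handsome controls therefore cannot vouch for the blanks. Having the drug in both lanes is no protection, because it may shrink the sterol response itself. We could spend months on knockouts and omit the gene that matters.

Here is what I will do.

1. Since HeLa is new to me, I will run an inhibitor-free time course, blotting for bait and partners. Some reductase loss is acceptable.
2. I will deplete sterols for 16 hours in 10% lipoprotein-poor serum with 10 µM compactin and 50 µM mevalonate.
3. I will add vehicle or 1 µg/ml 25-hydroxycholesterol in that medium for 45 minutes at 37°C, unless the time course suggests otherwise. Geranylgeraniol and extra mevalonate stay out, since plentiful isoprenoids send UBIAD1 to the Golgi.
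4. If material allows, a parallel pair will get 10 µM MG-132 an hour beforehand. If I can manage only two conditions, neither gets it. Faint bait calls for more dishes.
5. I will lyse cold in 1% digitonin with protease inhibitors and immunoprecipitate, using sterol-treated lysate for the control IgG.
6. I will divide each background-subtracted partner signal by precipitated reductase, and confirm that sterol raises both Insig-1 and UBIAD1 in the drug-free pair.

The evidence for this drug effect is thin, and I cannot say how many partners it touches. Extra isoprenoid from stabilized reductase might explain it, but that is unproven. Some partners benefit from the drug, which makes the parallel pair worthwhile. On Friday I will list the four as undetected in proteasome-inhibited cells and ask to hold the order until the repeat is done.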